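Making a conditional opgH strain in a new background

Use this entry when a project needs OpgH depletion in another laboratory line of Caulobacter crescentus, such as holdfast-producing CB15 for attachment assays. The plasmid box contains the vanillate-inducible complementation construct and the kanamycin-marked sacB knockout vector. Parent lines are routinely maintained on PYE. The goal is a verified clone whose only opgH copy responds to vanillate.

1. Transfer the parent to M2G before starting. PYE can prevent recovery of this mutant, perhaps through low osmolarity, despite supporting the induced strain afterward.
2. Introduce the inducible copy, then delete the native gene, keeping every broth and plate M2G-based with 0.5 mM vanillate. Nobody knows which stage is sensitive, and OpgH remains essential in M2G.
3. Incubate plates for three to five days at 30°C, because growth is slower.
4. Check about 24 sucrose-resistant, kanamycin-sensitive clones by flanking PCR. If none has the deletion, review the medium and complementation, as further picking seldom helps.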